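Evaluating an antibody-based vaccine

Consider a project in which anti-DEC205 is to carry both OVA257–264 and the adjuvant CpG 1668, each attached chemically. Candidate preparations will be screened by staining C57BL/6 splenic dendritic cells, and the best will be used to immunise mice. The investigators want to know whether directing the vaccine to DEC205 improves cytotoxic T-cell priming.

Prepare an isotype carrying the same cargo for every candidate. Comparison with untreated mice cannot demonstrate targeting, because the peptide and phosphorothioate CpG each bind dendritic cells. With both attached, targeted and isotype conjugates stain CD8α+ and CD8α− cells almost identically, even on ice.

Remove the peptide's contribution by genetically fusing full-length antigen to the antibody. A longer coupled peptide also works, though its advantage is established only for binding in vitro. Coupling CpG to the fusion reintroduces off-target binding.

Characterise bare antibody, candidate and isotype on both subsets at 30 nM on ice. Fifteen minutes before staining, give separate tubes 100 µg/ml unlabelled antibody, 15 µM unmodified peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. For CpG conjugates, resistance to one competitor does not rule out its route.

Staining is an unreliable guide to priming. With minimal epitope and CpG attached, the isotype primes better, whereas the CpG-coupled fusion benefits from targeting despite its unselective binding. Advance the CpG-coupled fusion, and judge targeting by its margin over the matched isotype in vivo.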